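In catalase-deficient E. coli, a low dose of nitric oxide (NO) increases killing by H2O2 where a high dose does not. At 0.2–0.75 mM H2O2, the donor DEA NONOate sensitizes the mutant at 0.06 mM but not at 0.6 mM, although the higher dose works better in wild type. If you lower H2O2 to suit the mutant but keep the wild-type donor dose, you miss a second pathway and wrongly conclude that catalase is NO's only target.

That second pathway runs through blocked respiration and the flavin reductase Fre. In wild type, 0.03 mM donor fully blocks respiration, whereas catalase is only about half inhibited at 0.06 mM and almost fully at 0.6 mM. Why the high dose fails in the mutant is unsettled. One possibility is that sensitization saturates and excess NO cancels it by protecting cells, perhaps by binding iron. Another is that the donor's breakdown products or vehicle suppress killing.

Either way, lower the donor as well as H2O2.

1. Choose an H2O2 dose that alone stops the mutant growing without killing it. Measure survival with no donor, your usual donor dose and a tenth of it, including donor-only controls. A working combination is 0.5 mM H2O2 with 0.06–0.15 mM DEA NONOate, added once, for 45 minutes. These values apply to aerated exponential cultures of K-12 katEG in LB buffered to pH 8 at 37 °C. NO exposure depends on pH and gas loss, so settle your own doses by titrating on survival.
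2. Count a pair as sensitizing when its surviving fraction falls below the product of the single-agent fractions by more than replicate scatter.
3. To check the pathway, delete fre in the catalase mutant, which nearly abolishes low-dose sensitization.

Lowering the donor doesn't help in every strain. In wild type at millimolar H2O2, killing tracks catalase inhibition rather than the respiratory block. A catalase mutant that also lacks both NADH dehydrogenases is hypersensitive to H2O2 alone, and both donor doses protect it at intermediate H2O2 levels. Whether the low-dose advantage holds with other donors or steady NO delivery, at low micromolar H2O2, or in other species isn't established, so compare doses there too.

If only the low dose sensitizes, the usual dose gave a false negative, so work lower. If the usual dose sensitizes, keep it. If neither does, try more doses of both agents and more sampling times before reporting no detectable sensitization, which still doesn't prove that no target remains.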